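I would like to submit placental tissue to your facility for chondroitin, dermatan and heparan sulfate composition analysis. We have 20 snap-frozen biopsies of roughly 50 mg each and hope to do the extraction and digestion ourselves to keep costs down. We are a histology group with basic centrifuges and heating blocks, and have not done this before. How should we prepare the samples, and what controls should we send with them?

Pilot this on spare tissue first.

1. Weigh, rinse off blood, mince and defat in acetone.
2. Digest with pronase (2 mg/mL, pH 8, 55 °C, overnight), heat-inactivate and centrifuge.
3. Bind to Q spin columns, wash with 0.2 M NaCl, elute with 2 M, and desalt on rinsed 3 kDa filters.
4. Add Benzonase (two hours, 37 °C, pH 8, 2 mM MgCl2), since nucleic acids co-purify and may inhibit chondroitinase. Heat-inactivate and refilter.
5. Split between chondroitinase ABC (chondroitin plus dermatan sulfate), chondroitinase B (dermatan sulfate) and heparinases I, II and III (heparan sulfate). Use about 10 mIU each overnight at 37 °C in ammonium acetate, with the supplier's recommended pH and calcium.
6. Filter again and send the flow-through, containing the disaccharides, on dry ice.

Include tissue weights, an extraction blank, no-enzyme controls, digested standards of all three sugars, and replicate pooled tissue, with one replicate spiked before extraction to check recovery.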